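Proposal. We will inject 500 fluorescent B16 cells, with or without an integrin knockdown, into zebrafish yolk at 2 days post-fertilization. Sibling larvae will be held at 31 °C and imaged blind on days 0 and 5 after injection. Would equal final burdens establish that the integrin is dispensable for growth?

Review. Nothing is observed between the trigger and the outcome, so a difference that arises and is then cleared would go unrecorded. In dosed mice, heart injury markers can likewise peak and vanish before illness appears, probably because leakage subsides while clearance continues.

B16 grafts can expand for three days, then regress at 5 to 6 days post-fertilization, possibly through rejection, as dexamethasone prevents this. Controls could gain a lead and lose it, making an important gene look dispensable.

Yolk behavior is inconsistent between labs, and cells that grow elsewhere may stall or decline there. Please add a pilot comparing yolk with perivitelline space, imaged daily. Should a peak emerge, compare growth on that day and report subsequent persistence separately. Otherwise, use final over initial burden.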